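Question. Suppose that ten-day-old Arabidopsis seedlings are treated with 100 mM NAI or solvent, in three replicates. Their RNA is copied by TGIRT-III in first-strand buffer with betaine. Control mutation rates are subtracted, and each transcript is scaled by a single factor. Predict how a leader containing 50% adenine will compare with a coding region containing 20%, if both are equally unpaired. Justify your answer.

Model answer. Natural RNA modifications can cause mutations, but subtracting the control deals with those. The real difficulty is that the regions differ in composition. An average over a mixture reflects both the state of its members and how well each is detected, so equal states need not give equal averages.

The region richer in the least detectable base will therefore seem more structured. Which base that is must be learned by measurement, and under this protocol the provisional answer is adenine. The leader should read lower and could wrongly be called more folded.

Adenine is strong in many SHAPE methods, yet with NAI and TGIRT-III it can gain the fewest mutations. The enzyme may report its adducts poorly, although reduced modification is also possible. No general size can be given, so keep positions with at least 1,000 reads in both libraries, divide adenine's mean increase by that of the other bases, and confirm that replicates agree. Then repeat the regional comparison with adenines excluded before attributing any gap to pairing.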